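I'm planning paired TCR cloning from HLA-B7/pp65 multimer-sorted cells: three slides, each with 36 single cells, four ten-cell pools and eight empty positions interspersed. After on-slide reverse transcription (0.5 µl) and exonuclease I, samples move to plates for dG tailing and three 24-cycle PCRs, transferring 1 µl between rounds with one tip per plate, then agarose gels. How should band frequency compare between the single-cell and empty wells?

With clean handling, many single-cell wells would give a band, the ten-cell pools would do so more reliably, and the empty positions would stay blank. The step that concerns me is using one tip per plate, because that tip enters every well after amplification has begun.

Would it carry enough to matter? As a rough estimate, 24 cycles could leave a successful well with a hundred thousand to ten million copies per microlitre. Just a nanolitre of residue would then carry a hundred to ten thousand copies into the next well, with 48 cycles still to come. After the second PCR, the same residue could hold millions of copies, which the last 24 cycles would easily turn into a strong band. Nested primers offer no protection, since the contaminant is a real TCR product containing their binding sites, and the exonuclease step comes too early to help.

Empty positions handled after a positive well will therefore tend to become positive, as will wells whose own cell failed to amplify. Because different TCR products are similar in size, the gel cannot reveal their origin. Sequencing would show mixed or repeated receptors, and you could clone false alpha/beta pairs. Repeats would be especially misleading here, because pp65 responses often really are dominated by a few clones.

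Use a fresh filter tip for every well at every transfer, spin plates before opening them, and keep amplified material away from sorting and reagent setup. Carry the empty positions through every step, and trust the pairings only if those stay blank.

As written, expect bands in many or most empty wells, possibly as often as in the single-cell wells, so band frequency will not measure single-cell success. Change the tip handling before you sort.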